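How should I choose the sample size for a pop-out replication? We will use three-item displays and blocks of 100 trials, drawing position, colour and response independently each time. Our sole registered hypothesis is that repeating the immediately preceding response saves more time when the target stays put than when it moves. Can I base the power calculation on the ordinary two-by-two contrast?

Best answer: Looking just one trial back can mislead when the result is taken to describe an effect's whole lifetime. Older responses may prime other positions even when the latest one doesn't, so priming as a whole can look more local than it is.

Your hypothesis, however, concerns only the latest response. Delayed transfer may well occur, but independent draws balance older response matches across your four cells on average. Any noise they add is already part of the contrast's variability.

So use the ordinary calculation. Divide the smallest interaction you care about by the expected standard deviation of participants' interaction scores, and power a one-sample t-test for that effect size.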